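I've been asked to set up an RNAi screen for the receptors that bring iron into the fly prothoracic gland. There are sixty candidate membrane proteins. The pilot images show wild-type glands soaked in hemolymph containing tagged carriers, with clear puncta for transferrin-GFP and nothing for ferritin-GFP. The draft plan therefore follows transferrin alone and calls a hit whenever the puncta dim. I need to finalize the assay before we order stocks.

Dropping ferritin now could cost me a whole class of receptors. Tags per carrier over irons per carrier is about 1 for transferrin and perhaps 1/1,000 for ferritin, so the pilot could have missed an equally large supply. The fusion might also bind poorly. Both ideas are unproven, but I can't treat that blank as a negative.

First I need to see whether ferritin feeds a starved gland with working traffic. I'll give AGBE-knockdown brain-ring gland complexes hemolymph in Schneider's medium for 24–48 hours, then compare red precursor fluorescence and Alas qPCR with medium alone. Donors will be iron-fed, chelator-fed, or iron-fed with transferrin-1 knocked down. Another well gets ferric ammonium citrate. Ferritin stays in the screen if both readouts drop only with iron-fed donors, including those depleted of transferrin.

Then I can add each candidate RNAi to that background and look for lost rescue. Hits will need a trafficking check before I call them receptors. I won't rank by brightness even for transferrin, because Evi5-deficient glands can pile it up and still starve.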